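The rotating rod is meant to expose poor coordination by making unsteady mice fall sooner. After earlier sessions, however, impaired mutants can stay on as long as normal animals, possibly through learned compensation. More generally, a challenge that disturbs a fresh subject may barely disturb one that has already had plenty of it.

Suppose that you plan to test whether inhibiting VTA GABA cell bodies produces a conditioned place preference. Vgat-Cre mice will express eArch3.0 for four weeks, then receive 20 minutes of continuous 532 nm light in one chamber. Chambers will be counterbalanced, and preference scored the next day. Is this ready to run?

The plan assumes that neurons many minutes into illumination respond like fresh ones. Those neurons are the counterpart of the experienced mice, although no shared mechanism is implied. If they resume firing, the chamber will be paired with little inhibition, and a real rewarding effect could be missed. Using untested animals helps on the rod, but here the loss can occur within the first session.

In these cells, eArch3.0 inhibition can decline within one minute, whereas eNpHR3.0 can sustain it for 30. This is unexplained, and experience varies between labs, so revise and validate the plan as follows.

1. Substitute Cre-dependent AAV5-eNpHR3.0, at about 0.5 µL per side, and wait at least four weeks.
2. Start at 10 mW through 200 µm fibres, illuminating fluorophore-only controls identically.
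3. Find responsive units in pilot mice with one-second pulses, then illuminate for all 20 minutes.
4. Express firing as a percentage of light-off activity in the same behavioural state, using bins of seconds for the first minute and minutes thereafter.
5. Begin conditioning only if suppression stays about equally deep throughout.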